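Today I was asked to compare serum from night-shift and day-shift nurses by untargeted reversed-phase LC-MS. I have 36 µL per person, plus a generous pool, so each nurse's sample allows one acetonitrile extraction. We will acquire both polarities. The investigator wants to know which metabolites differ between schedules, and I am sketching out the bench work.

A rushed run could suggest no difference where peaks were merely faint and erratic, perhaps because bound metabolites sank with the protein. I couldn't fix that by acidifying the extracts afterwards. So I'll mix 4 µL of 10% formic acid into each 36 µL of serum first, then add 160 µL of cold acetonitrile, chill and spin. That gives 1% before precipitation, and lower levels won't suffice. Both polarities should gain signal, with steadier replicates mainly in positive mode. Gains may vary, so I'll try five pool replicates each way beforehand.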